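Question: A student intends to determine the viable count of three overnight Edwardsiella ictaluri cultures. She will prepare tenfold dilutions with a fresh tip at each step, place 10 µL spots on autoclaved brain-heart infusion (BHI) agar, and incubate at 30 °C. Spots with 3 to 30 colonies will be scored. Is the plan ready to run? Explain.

Model answer: The scored spots are those in which cells lie far apart. Bacteria packed together can share the work of removing an inhibitor, whereas scattered ones cannot, so a medium may support heavy growth yet fail in the counting range.

BHI agar probably presents such an inhibitor in the form of peroxide. E. ictaluri can grow on it in patches, leaving the student with nothing to score or a falsely low count. The plates therefore need changing.

She should cool the agar to 45–50 °C and add fresh, filter-sterilized bovine liver catalase to 100 U/mL, which restores discrete colonies. She should first spot one series with and without it. Unless both give equal, well-separated counts, all her counting plates need catalase, and any selective agar must be judged against them.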